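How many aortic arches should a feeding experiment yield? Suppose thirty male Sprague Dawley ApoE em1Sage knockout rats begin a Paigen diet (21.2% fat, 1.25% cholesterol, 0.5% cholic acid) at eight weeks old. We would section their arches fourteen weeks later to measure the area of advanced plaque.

Each measurement requires a survivor, so expected yield is 30 × S, where S is the fraction surviving. This diet kills such males within about a fortnight, and with S near zero, extra rats cannot help.

Because S differs among labs, consult your own matching records. Lacking those, feed three or four knockouts for at least four weeks alongside normal-diet controls, with twice-daily checks and approved humane endpoints. If deaths or distress appear, stop and pilot a milder recipe. If survival is good, enroll the thirty under continued observation.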